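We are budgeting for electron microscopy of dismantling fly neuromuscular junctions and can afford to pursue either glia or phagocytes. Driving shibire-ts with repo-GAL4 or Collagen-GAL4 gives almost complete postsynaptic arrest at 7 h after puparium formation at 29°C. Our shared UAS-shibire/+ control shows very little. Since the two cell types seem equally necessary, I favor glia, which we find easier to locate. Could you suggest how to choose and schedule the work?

Hold the booking until you know what each driver does without shibire. With repo-GAL4 alone, arrest can reach about two-thirds of junctions, whereas Collagen-GAL4 alone can be close to normal. Matching totals could thus conceal very different shibire effects, and your shared control cannot distinguish them. These expectations rest on little evidence, so let your own stocks decide.

Begin by crossing each driver to both the background strain and UAS-shibire, with UAS-shibire × background in parallel. Keep everything at 18°C until the white prepupal stage, then give all groups 7 h at 29°C. Verify staging and score Dlg at muscle 4 in A3. For each driver, subtract the higher of its two control proportions from the experimental proportion, and calculate an interval by resampling pupae.

Commit the microscopy budget to a cell type showing clear excess over a low baseline, ideally with two drivers. A high repo baseline would leave the glial contribution unresolved, so backcross or replace that driver before judging it. If you choose glia, sample at 2-5 h, before most processes have withdrawn.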